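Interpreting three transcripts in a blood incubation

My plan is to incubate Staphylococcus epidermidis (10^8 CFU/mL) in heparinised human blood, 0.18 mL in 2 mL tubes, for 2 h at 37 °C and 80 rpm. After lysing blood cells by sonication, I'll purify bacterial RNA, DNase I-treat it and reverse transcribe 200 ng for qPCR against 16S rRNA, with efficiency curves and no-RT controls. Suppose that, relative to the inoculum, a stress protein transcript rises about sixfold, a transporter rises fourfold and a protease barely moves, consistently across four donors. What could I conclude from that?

If these fold changes proved wrong despite good efficiency curves and clean no-RT controls, the fault would probably lie in the incubation or the reference, which those controls do not test.

The small blood volume is one candidate, since it could alter aeration, evaporation or RNA yield. However, a closed 2 mL tube loses well under a microlitre to saturating its headspace, and at a fixed bacterial concentration each cell has the same share of plasma and leukocytes as in a larger volume. The tube starts with about 1.8 × 10^7 bacteria, ample for qPCR. General RNA losses, or dilution of the 200 ng by human RNA, affect target and 16S alike and cancel. Volume is therefore an unlikely source of a fourfold to sixfold change.

The reference is another candidate, because 16S content varies with growth state. To explain these rises, it would have to fall severalfold in two hours, which is a lot for stable rRNA. That would also lift the apparent protease signal unless its transcript happened to fall in step, so the flat protease result argues against it.

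Finally, bacteria could respond to sonication and handling, particularly through a stress gene. That would require enough warm time for new transcription, so brief, cold processing should contribute little beside two hours in blood.

The supported conclusion is that, after two hours in this blood model, the stress and transporter transcripts are about sixfold and fourfold more abundant relative to 16S than in the inoculum, while the protease transcript is essentially unchanged, consistently across the four donors. This describes the response to the whole transfer into blood. Calling it blood-specific would take a parallel incubation in medium, and it does not by itself show that either gene aids survival.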